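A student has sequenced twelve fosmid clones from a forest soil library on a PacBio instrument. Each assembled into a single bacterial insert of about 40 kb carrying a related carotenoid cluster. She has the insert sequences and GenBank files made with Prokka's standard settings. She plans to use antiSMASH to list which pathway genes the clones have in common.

**1. Which files should she submit?**

She should submit every insert as unannotated FASTA, using `--genefinding-tool prodigal` so that antiSMASH calls the genes.

**2. How could the GenBank files mislead her?**

Default Prokka discards coding sequences that overlap predicted RNAs. Even a doubtful tRNA on the opposite strand can erase a shared enzyme from one clone's list.

**3. Could she keep those files and simply enable gene finding?**

No. antiSMASH only finds genes in records that lack gene annotations, so anything Prokka discarded would stay missing.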